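If a histidine-tagged protein yields almost nothing from a nickel column, you might decide that the bacteria hardly made it. Yet fusions with positively charged peptides can be present and soluble, and simply flow through. Possibly the tag is hidden, although clumping or sticking to other proteins could also explain it.

Now consider an HIV envelope protein that barely stains on cells. It too can be plentiful. Here we know that a sugar chain blocks the antibody's site, and antibodies against other sites find it. What these share is a pattern, in which failure at one point of attachment looks like a shortage of the whole molecule.

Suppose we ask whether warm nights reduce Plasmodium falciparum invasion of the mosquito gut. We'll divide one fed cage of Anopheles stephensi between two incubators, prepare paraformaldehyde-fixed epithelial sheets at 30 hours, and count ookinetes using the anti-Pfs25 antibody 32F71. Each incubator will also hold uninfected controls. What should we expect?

Again everything hangs on one point of attachment, and we're treating it chemically before we look. If it changes, the count falls although the target remains. Our antibody is the column, and its epitope is the tag.

Analogy can't tell you how large the loss will be. You have to know that 32F71 apparently doesn't recognise paraformaldehyde-fixed ookinetes at all, probably because its epitope's shape is altered. So expect blanks from both incubators, concealing any temperature effect. The uninfected controls will be blank too, and will tell you nothing about it.

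For invasion, take blood-filled guts at 28–32 hours, cut complete 2 µm series and stain with Giemsa. Budget 300–400 sections per gut, and score each compartment separately. If counting established parasites will do, use 32F71 on unfixed whole guts at 56–62 hours.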